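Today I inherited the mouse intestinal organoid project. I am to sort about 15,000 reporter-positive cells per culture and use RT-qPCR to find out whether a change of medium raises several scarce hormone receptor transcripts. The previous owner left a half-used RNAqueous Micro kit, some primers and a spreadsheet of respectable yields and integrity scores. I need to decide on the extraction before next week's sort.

Nothing in that spreadsheet tells me how much genomic DNA came through, and with scarce transcripts it could supply much of my signal. I am tempted to trust the kit because it includes DNase. However, that digest can be inadequate at low input, and a second may still leave residue, whereas the RNeasy Plus Micro gDNA Eliminator column tends to remove nearly everything by itself.

I will start with RNeasy. The preference comes from limited zebrafish work, so my mouse cells need their own pilot: about five extractions with the column and five without, each eluate split so that half receives Heat&Run DNase.

My readout will be qPCR on 2 ng of RNA with no reverse transcription, plus no-template wells. An ordinary gene could look blank with DNA still present, so I will pair a reference assay that amplifies genomic DNA with a mouse repeat such as B1. Each gives the remaining fraction as roughly 2^(Cq untreated − Cq treated).

If I see only weak B1 signal, I can proceed. If the reference gene amplifies, I will digest further and measure again.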